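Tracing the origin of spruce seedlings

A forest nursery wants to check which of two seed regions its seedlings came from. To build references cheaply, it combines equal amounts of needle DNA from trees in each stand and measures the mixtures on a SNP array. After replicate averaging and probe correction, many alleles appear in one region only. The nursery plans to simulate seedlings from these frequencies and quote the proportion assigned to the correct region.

The apparently private alleles were scored in mixed DNA, where a rare allele may go undetected. False absences and random error can make regions look too distinct, so direct simulation may overstate assignment accuracy. Withheld mixtures carry the same errors.

Begin by genotyping some trees both singly and as mixtures, ideally outside the calibration set. Against a fixed comparison population, the excess Fst from the mixtures measures the inflation. Obtain it genome-wide and for the assignment panel.

Then move frequencies of 0 and 1 inward by an amount typical of the missed alleles, initially 0.025. For every frequency f in each region, sample Beta(kf, k(1 − f)) with k = 200, accepting the first value closer than f to the opposite region. Decrease k if panel Fst falls by less than the measured excess. Simulate seedlings from the accepted values, and check selection bias separately using populations excluded from marker choice.

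This heuristic has been evaluated only on simulated hybrids and does not give unbiased frequencies. Seedlings of known origin provide a direct check on the quoted accuracy.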